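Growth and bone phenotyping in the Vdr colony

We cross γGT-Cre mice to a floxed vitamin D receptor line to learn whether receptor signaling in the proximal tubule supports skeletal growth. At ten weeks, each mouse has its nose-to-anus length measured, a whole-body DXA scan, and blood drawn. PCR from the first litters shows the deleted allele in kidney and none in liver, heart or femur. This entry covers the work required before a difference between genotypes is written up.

Test the spine for excision and examine the vertebrae and tail before crediting the kidney. γGT-Cre can recombine in the spine while the femur tests negative. Vertebrae come from somites and limb bones from lateral plate mesoderm, so brief embryonic Cre activity can permanently alter one and spare the other.

1. Collect kidney cortex, lumbosacral spine, tail vertebrae, long bone, intestine and endocrine organs separately, removing cord from vertebrae where possible. The panel must cover what we measure, and both length and DXA include the spine.
2. Run excision PCR on several mice, including any deformed ones. Screen for germline deletion in ear or muscle, because a tail band could reflect regional activity.
3. Score tails from birth, radiograph even normal-looking mice, and record malformation frequency by genotype. Wedged or fused vertebrae can shorten the body and push projected density up or down. Focal congenital defects suggest a developmental cause, especially if they match the gene's known neural or skeletal effects.
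4. Report limb length and density apart from spinal and whole-body values. A positive spine makes body length and total density potentially confounded. Changes in excision-negative bones, backed by mineral and hormone data, better support a systemic effect.
5. Map any spinal recombination with a Cre reporter in embryos and adults, and check those cells for Vdr expression. Deletion may be harmless in cells that never use the gene.
6. Repeat with an independent or adult-induced proximal tubule driver. A defect that vanishes despite similar renal dysfunction suggests an extrarenal or developmental origin. Null/flox crosses also need Cre-negative null/flox controls, since every tissue lacks one copy.

The evidence for spinal activity is limited to one floxed gene and bulk tissue, and its link to deformity is inferred, so establish what happens in our cross. Renal and local effects can coexist. If no spine was saved, list the tissues tested and state that axial deletion has not been excluded.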